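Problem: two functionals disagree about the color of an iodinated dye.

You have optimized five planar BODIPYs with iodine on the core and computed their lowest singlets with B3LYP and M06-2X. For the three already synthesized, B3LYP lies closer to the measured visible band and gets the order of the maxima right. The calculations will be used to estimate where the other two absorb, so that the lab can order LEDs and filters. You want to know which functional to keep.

Keep B3LYP. Agreement with the visible band is the right test for this job.

That test becomes misleading when such dyes are modeled for intersystem crossing. Their strong spin–orbit coupling comes from high-lying excitations out of the iodine lone pairs, which B3LYP can put more than 1 eV too low. Your calculation, however, ends at the position of the bright ππ* band. The lone-pair states are nearly dark and lie well above it, so their placement has little bearing on which LED you buy.

Proceed as usual:

1. Use the same basis, iodine pseudopotential and solvent model for all five dyes.
2. Confirm from the orbitals and oscillator strengths that you are following the same bright transition in each.
3. Average the measured minus calculated energies, in eV, for the three known dyes.
4. Add that offset to the two predictions, and convert with λ (nm) = 1240/E (eV).

Take the scatter in the offsets as a rough guide to the uncertainty, and choose LEDs and filters that allow for it.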